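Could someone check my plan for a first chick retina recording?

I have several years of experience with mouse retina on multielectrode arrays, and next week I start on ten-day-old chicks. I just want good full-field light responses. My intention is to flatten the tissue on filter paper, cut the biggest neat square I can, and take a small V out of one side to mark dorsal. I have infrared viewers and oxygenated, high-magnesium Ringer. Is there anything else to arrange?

Best answer: The square with a V in it is what stands out, because it gives you corners and an extra injury in bird retina. These tend to trigger spreading depression, a depolarising wave that moves a few millimetres a minute and can shut down responses throughout the piece. Mouse tissue normally tolerates that shape, but chick tissue may not, even in your high-magnesium solution. Aim for a rounded piece and draw its orientation in your notebook.

Under infrared, in that Ringer, open the eye with minimal cutting, divide it along the dorsoventral axis and clear out the vitreous. Cut a slab roughly 4 mm square through all the layers of the central dorsal region, staying clear of the pecten, optic disc and area centralis. Put it on filter paper with the ganglion cells facing down, and touch the paper to absorbent tissue until the retina lies flat. Strip off the sclera, choroid and pigment epithelium, return the paper to the bath and release the retina.

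Now comes the part that matters most. Pick a patch that did not fold at any point, cut out about 2–3 mm of it, and snip away every corner until the edge is one continuous curve. If avoiding a fold leaves you with less tissue, accept that.

Move it by spoon, steadying the rim with forceps. In the chamber, remove whatever you pinched without creating new angles. Position it with a fine brush, ganglion cells against the electrodes, wick away the liquid, and drop Ringer on top as soon as air reaches it. Allow about half an hour for attachment, and perfuse with normal-magnesium Ringer at 37 °C.

Rounding is a bench observation that has not been tested separately from magnesium and gentle handling, so check your own pieces. Repeated flashes should give consistent responses for hours. If you see a creeping milky front, look for a corner, crease or grip mark where it began.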